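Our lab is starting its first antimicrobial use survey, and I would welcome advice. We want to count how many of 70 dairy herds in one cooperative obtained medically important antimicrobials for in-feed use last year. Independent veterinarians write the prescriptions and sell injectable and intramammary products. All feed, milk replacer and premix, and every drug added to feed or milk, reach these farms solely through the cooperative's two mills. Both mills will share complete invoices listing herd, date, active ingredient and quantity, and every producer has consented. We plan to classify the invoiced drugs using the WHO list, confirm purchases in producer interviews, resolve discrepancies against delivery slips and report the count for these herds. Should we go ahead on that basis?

I am being asked to trust that a herd obtaining an in-feed antimicrobial leaves a line on a mill invoice. How might that fail? The likeliest route is through the veterinarians, who are independent and sell drugs themselves. If they supplied powders for calf milk, mill records would miss those herds. But their stated sales are injectable and intramammary, and every drug added to feed or milk comes solely through the two mills. Writing the prescription does not create another supply route, so that account fails.

Could the drug pass through a mill unseen, buried under the trade name of a medicated milk replacer or premix? That would be a real problem with product-only billing. These invoices are complete and list the active ingredient, herd and date. They also let a herd buying from both mills be counted once. With every producer consenting, I have no missing group of heavy users to worry about.

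I wonder next about feed bought one year and used the next, or bought and never fed. That would matter for consumption, but the question is which herds obtained the drugs last year, and a purchase answers it. Nor do I need animal weights or doses for a yes or no per herd.

Classification could inflate the count if monensin were lumped in with tetracyclines. As a matter of background knowledge, though, WHO does not class ionophores as medically important, so the chosen list already deals with that. Producers may forget or never have noticed that a replacer was medicated, but disagreements go to delivery slips, so poor recall should not erase a true purchase. And since the result is reported for these 70 herds, representativeness does not arise.

The case for the records is much stronger than any I can build against them. I am confident the lab should go ahead as planned.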